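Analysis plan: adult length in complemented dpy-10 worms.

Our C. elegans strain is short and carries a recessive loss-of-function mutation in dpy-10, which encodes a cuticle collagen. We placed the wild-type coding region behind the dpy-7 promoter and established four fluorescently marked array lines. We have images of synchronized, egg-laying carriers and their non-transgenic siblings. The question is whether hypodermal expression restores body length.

Collagen promoters can give false negatives when driving a Smad. That would call for elt-3, and for retesting failed constructs alongside pharyngeal expression before excluding the hypodermis. Our product is itself a cuticle collagen, so the dpy-7 promoter is appropriate and the standard analysis applies.

For each line, we will report percentage gain as 100 × (carrier mean / sibling mean − 1), reading consistent gains as hypodermal rescue. Because promoter performance varies among laboratories, we will check how complete the recovery is against wild-type adults.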